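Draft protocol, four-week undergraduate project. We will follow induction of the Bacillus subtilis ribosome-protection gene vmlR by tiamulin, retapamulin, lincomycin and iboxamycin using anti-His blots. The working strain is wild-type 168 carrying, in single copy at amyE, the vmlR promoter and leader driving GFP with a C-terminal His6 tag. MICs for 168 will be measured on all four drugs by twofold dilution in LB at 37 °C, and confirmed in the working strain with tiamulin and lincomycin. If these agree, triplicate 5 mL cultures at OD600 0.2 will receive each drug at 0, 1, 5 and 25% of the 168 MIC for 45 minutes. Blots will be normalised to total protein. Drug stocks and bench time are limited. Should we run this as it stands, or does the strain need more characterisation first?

The doses come from 168 but will be given to a derivative, so the issue is whether that derivative could respond differently to the two drugs not checked in it. A drug entering the working strain meets the same envelope, the same ribosomes and the same native VmlR. The insert makes tagged GFP, so it adds no protection, and the tag cannot impair VmlR because it is on a different protein. One extra promoter and leader is unlikely to titrate anything important, since the leader controls its own transcript. Losing amylase should not matter in LB.

The integration marker is unspecified, and an erm methylase would alter the drug binding site. That would, however, be expected to show up as a raised lincomycin MIC, which the protocol already tests. Tiamulin and retapamulin are both pleuromutilins, while lincomycin and iboxamycin are both lincosamides, and all bind overlapping sites. The confirmation thus covers each class, and nothing in the construct suggests a change confined to the other two compounds. Their differences in potency are handled by measuring all four MICs in 168.

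The cells must also make the reporter while their ribosomes are being inhibited. This could flatten the response at the highest dose, but at 1 and 5% of the MIC most translation should continue. Forty-five minutes is roughly two typical doublings in LB, enough for protein to accumulate, and a blot does not require GFP to mature. Native VmlR may damp induction as it builds up, but that is part of the wild-type response being studied. The cultures are denser than a usual MIC inoculum, so the percentages are nominal doses, which is adequate for a dose series with untreated controls and total protein normalisation.

Further characterisation would consume scarce drug and time with little prospect of changing the experiment. With high confidence, the protocol should be run as it stands.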